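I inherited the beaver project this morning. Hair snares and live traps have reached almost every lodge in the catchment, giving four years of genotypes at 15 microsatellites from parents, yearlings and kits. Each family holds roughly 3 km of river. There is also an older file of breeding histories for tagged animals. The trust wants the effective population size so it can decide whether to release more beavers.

All those kits at home will crowd a sibship analysis with siblings, so I need to thin them. My instinct is to clear out relatives along whole tributaries, expecting Ne to rise. But with nearly everyone sampled, thinning beyond territory scale can lower it, perhaps by a third or more. That could prompt a needless release.

I'll simulate known kin from our allele frequencies to set a first-degree threshold, drop one member of each such pair within 3 km, and run full-likelihood COLONY on no more than a generation's samples.

The breeding file gives me an independent check: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, while k and V are the mean and variance of lifetime offspring gaining territories, from completed lives. I can't assume lodges approximate Ne as wolf packs do.

The warning rests on slim evidence from wolves, so I'll also try 1.5 and 8 km, with random subsamples of matching size to expose any sample-size effect. I'll report every run and favour the distance that agrees with demography.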